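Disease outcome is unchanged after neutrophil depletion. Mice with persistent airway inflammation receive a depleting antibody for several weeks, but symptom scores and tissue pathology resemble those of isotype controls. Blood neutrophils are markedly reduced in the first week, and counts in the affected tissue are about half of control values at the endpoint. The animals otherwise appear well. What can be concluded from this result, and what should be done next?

You can conclude that this regimen did not detectably change the disease, but not that neutrophils are dispensable. Half remained in the tissue at the endpoint, which may be enough to sustain pathology, and the early blood counts say little about the later weeks.

The likeliest explanation is that depletion faded, as marrow output rises and mice make antibodies against rat IgG. Alternatively, blood depletion held but tissue neutrophils persisted, since they survive longer at inflamed sites and are cleared less efficiently. It is also possible that neutrophils matter only during initiation, or that other cells drive this model.

First check how the cells were counted. Injected anti-Ly6G masks surface Ly6G, so even the early fall could be overstated. Use intracellular Ly6G or an independent marker such as S100A9, with absolute counts. Staining existing tissue blocks will show whether neutrophils remain at the lesions. Also look at the confidence interval for the treatment effect, as a small study may not exclude a useful benefit.

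Next, run a small time course with three or four mice per group at weeks one, two and the endpoint, sampling blood and tissue just before a dose is due. Rebound in blood indicates escape. For that, try 25 µg of 1A8 daily with 50 µg of anti-rat kappa every other day, use a murinised antibody, or shorten treatment to separate one-week windows at onset and in established disease. If blood stays low while tissue counts persist, block recruitment with a CXCR2 antagonist. Genetically neutropenic mice, such as Mrp8-Cre Mcl1-floxed animals, are a slower fallback.

If the tissue is nasal mucosa, weeks of 1A8 plus secondary may remove Siglec-F+ neutrophils while leaving the Siglec-F− cells largely intact and their role untested. This doesn't hold in every model, so check by counting each subset at each timepoint.

Repeat the outcome study only once you can hold tissue neutrophils down by about 80% or more. If disease is still unchanged, and a second method agrees, you can reasonably say that neutrophils are not a major driver at that stage, and turn to eosinophils, macrophages or T cells.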